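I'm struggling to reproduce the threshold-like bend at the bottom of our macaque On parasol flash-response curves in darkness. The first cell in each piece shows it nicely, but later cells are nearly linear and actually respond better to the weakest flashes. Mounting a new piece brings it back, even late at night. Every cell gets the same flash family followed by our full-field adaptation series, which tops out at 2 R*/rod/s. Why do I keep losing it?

Your adaptation series is the likely cause. Being full-field, it exposes the whole piece, so only the first cell is fully dark-adapted. Dim backgrounds relieve the On pathway's threshold, and the relief can outlast the light even with negligible bleaching, which would explain both the straighter curves and the better weak-flash responses. Rundown would usually worsen those responses.

To separate light history from time in the chamber, record three cells in a fresh piece using only dim flashes. Then run the series and repeat the flash family on the last cell. If the bend survives until then and disappears, you have it. If it fades earlier, check for stray light and drop your brightest flashes.

From now on, collect all the dark data in each piece first and run adaptation last, since waiting may not restore the bend. If you need both from every cell, cut smaller pieces and use one per cell. During the series, track drift by returning to a background near 0.05 R*/rod/s, where responses are more repeatable than in darkness.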